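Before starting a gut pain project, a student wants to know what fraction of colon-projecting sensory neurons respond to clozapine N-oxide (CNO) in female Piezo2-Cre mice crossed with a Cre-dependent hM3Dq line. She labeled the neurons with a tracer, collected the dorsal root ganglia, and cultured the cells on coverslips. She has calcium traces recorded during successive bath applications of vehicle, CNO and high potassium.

A living female of this cross can develop fatal breathing difficulty after CNO, so whole-animal work requires restricted receptor expression. Here the drug reaches only cultured cells, and ordinary analysis applies.

Activated hM3Dq raises intracellular calcium, which increases indicator fluorescence. Dividing by resting fluorescence corrects for loading, giving ΔF/F₀ = (F − F₀)/F₀. Vehicle traces set the response threshold, and potassium identifies viable neurons. The responding fraction is therefore the number of viable, traced neurons exceeding that threshold during CNO, divided by all viable, traced neurons. Calculate it separately for each mouse.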